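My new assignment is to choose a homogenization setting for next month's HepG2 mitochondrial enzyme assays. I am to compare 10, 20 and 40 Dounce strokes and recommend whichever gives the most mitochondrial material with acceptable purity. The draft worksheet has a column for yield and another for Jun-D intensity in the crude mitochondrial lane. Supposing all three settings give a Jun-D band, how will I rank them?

The ranking depends on what I count as an impurity, and Jun-D is the wrong thing to count. It resides in HepG2 mitochondria as well as nuclei, and so does c-Jun. If I tuned the homogenizer to remove that band, I could sacrifice yield chasing a protein that belongs in the pellet.

I'll replace that column with histone H3, which tracks chromatin carryover, and use VDAC1 to identify the mitochondrial fraction. For each setting I need equal protein from nuclei, cytosol and mitochondria, at most 21 µg per lane, run on 10% SDS-PAGE and transferred to PVDF. My starting dilutions will be 1:5,000 for anti-H3 and 1:1,000 for anti-VDAC1.

A setting qualifies when H3 is strong in its nuclear lane and undetectable in its VDAC1-positive mitochondrial lane. Should a high-yield setting show clear H3, I'll try a respin and blot again before dropping it. Among the settings that qualify, I will recommend the one with the highest yield, whatever its Jun-D intensity.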